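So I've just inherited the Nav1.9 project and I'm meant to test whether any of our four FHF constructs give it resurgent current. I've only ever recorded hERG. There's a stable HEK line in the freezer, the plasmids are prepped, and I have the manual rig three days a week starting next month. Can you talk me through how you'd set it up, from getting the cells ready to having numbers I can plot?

Spend the first two weeks getting reliable Nav1.9 currents, because poor expression is the usual obstacle. Thaw now, maintain selection and freeze backups. Transfect each FHF with a fluorescent marker, allow a day at 37 °C, then move to 28 to 30 °C overnight to improve surface expression. Include empty vector and, as your likeliest positive, FHF4A.

Use a standard 140 mM NaCl bath with 300 nM TTX to block endogenous sodium channels, and an internal of 140 mM CsF, 10 NaCl, 1 EGTA and 10 HEPES, pH 7.3. Aim for 2 MΩ pipettes and 70 to 80% compensation, sampling at 20 kHz and filtering at 5.

Hold at −120 mV and start five minutes after break-in, since gating drifts in fluoride. Record activation from −100 to +40 mV. Then step to +30 mV for 20 ms and repolarize for 100 ms to between −100 and −20 mV, leaving ten seconds between sweeps. Resurgent current rises and then decays, rather like the hERG hook, peaking here at about 2 ms, whereas an ordinary tail only decays. A third current, probably window current, grows over tens of milliseconds and persists, even without FHF. Counting it gives false positives, and subtracting it underestimates resurgence.

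Overlay normalized empty vector traces and fix an early measurement window, starting once their tails have largely decayed (4 ms, or earlier if possible) and ending before the slow current develops. Subtract only leak, divide that window's peak by peak transient current near −30 mV, and plot against voltage. Aim for ten cells per group across three transfections, with controls each day. If transient peaks stay below a few hundred picoamps, add β1 and β2 subunits or try ND7/23 cells.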